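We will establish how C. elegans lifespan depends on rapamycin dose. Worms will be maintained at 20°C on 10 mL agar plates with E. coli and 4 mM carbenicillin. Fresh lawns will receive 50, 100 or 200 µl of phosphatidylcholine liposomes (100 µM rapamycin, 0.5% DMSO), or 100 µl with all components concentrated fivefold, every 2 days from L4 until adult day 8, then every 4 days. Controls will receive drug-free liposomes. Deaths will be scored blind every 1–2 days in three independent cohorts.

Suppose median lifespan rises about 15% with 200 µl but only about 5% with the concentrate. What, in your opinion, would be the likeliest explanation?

I'll start with the amounts. The four treatments supply 5, 10, 20 and 50 nmol of rapamycin per application, so the concentrate gives 2.5 times as much as the 200 µl dose.

Could its DMSO be shortening life? A concentration of 2.5% sounds high, but that is only 2.5 µl, which diffuses into 10 mL of agar to give 0.025%. Even eight applications to one plate would reach just 0.2%, whereas I would expect harm to require sustained exposure at roughly 1% or more. That cannot plausibly erase two thirds of the benefit.

Does the delivery method suit this drug? Liposome feeding was developed for water-soluble compounds and relies on the cargo staying in particles that worms swallow. Rapamycin is barely water-soluble, but it is retained in the bilayer, so what matters is the drug-to-lipid ratio. Concentrating everything together preserves that ratio. Some aggregation is possible, but delivery efficiency would have to fall by more than 60% to bring exposure below that from 200 µl. The extra lipid might also affect survival, although equally concentrated empty liposomes would largely account for that.

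I therefore think the likeliest explanation is that the concentrate overshoots rapamycin's optimum. TOR supports essential protein synthesis and tissue maintenance, so excessive inhibition, or off-target toxicity, would offset part of the longevity benefit. I would check that concentrated empty liposomes leave lifespan normal, then test doses between 20 and 50 nmol to locate the downturn.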